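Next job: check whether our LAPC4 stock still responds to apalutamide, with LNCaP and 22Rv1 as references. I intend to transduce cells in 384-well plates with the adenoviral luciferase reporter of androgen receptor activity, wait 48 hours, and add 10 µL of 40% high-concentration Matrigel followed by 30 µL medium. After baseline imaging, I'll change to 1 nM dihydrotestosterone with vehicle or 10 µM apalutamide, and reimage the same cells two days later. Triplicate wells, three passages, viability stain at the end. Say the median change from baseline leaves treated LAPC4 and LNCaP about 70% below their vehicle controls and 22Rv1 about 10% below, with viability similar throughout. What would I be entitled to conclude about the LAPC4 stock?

The first thing to size up is whether the drug gets through the gel in time. Ten to twenty microlitres in a well of roughly 10 mm² makes a layer one to two millimetres deep. A small molecule crosses that in roughly an hour or two, against 48 hours of exposure. Firefly luciferase turns over within hours, so the old signal also has time to clear. Liquid retained in the gel could dilute the new medium by perhaps a third, but it dilutes hormone and drug together. The matrix might bind some drug or shift receptor signalling, but the vehicle wells share it, and LNCaP's response shows that effective antagonism is possible in this format. Poor access would also hide sensitivity, and you see a strong response.

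Next comes the competition. Fifty microlitres holds about 500 pmol of apalutamide against 50 fmol of dihydrotestosterone. That 10,000-fold excess comfortably outweighs an affinity disadvantage of very roughly a hundredfold. Cells may metabolise some of the hormone over two days, but that occurs in both arms and would not plausibly create a 70% gap.

Could the drug simply be dimming the reporter? Toxicity or direct luciferase inhibition would have to remove most of the light, yet viability is similar and 22Rv1 falls by only 10% with the same enzyme. That small response fits its ligand-independent receptor splice variants and argues against a general artefact.

You can conclude that your LAPC4 stock still responds to apalutamide: across three passages, 10 µM suppresses androgen receptor reporter activity by about 70% at 1 nM dihydrotestosterone, comparable to LNCaP and clearly unlike 22Rv1. That answers your stock check. Claims about an unchanged IC50 or growth inhibition would need a dose series or a longer growth assay, and the median doesn't exclude a small resistant subpopulation.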